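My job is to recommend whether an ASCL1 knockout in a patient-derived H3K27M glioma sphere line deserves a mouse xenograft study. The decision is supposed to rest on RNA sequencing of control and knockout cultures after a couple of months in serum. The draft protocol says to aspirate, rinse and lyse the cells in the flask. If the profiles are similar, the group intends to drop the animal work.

My recommendation depends on what gets into the lysis buffer. In DIPG-XIII, controls regrow floating spheres after an early die-off, and ASCL1 knockouts do not. By about ten weeks, the attached controls have almost no ASCL1 and resemble knockouts in expression. If our line behaves that way, aspirating would discard most of the difference, and we could cancel the mice for the wrong reason.

I'll have the floating cells returned at feeds, the flasks inspected weekly through the die-off, and spheres counted at four to five weeks. Parallel cultures in stem medium will cover general growth defects. At harvest, I want spheres and attached cells sequenced separately, with ASCL1 checked in each.

I'll also return some attached cells to stem medium. Attached DIPG-XIII controls quickly resume growth there while knockouts lag or never recover, so matching profiles cannot establish matching potential. If our controls make no spheres by roughly ten weeks, we'll need another test of stemness.

I'm sending the harvest protocol back for revision and holding the xenograft decision until I have the counts, separate profiles and replating results.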